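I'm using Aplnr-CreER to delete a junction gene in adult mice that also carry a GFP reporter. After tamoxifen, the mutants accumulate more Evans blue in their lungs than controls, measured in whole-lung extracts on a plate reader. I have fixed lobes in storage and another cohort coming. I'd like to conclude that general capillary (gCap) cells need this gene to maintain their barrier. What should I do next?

Find out which vessels leak. Aplnr-CreER acts mainly in gCap cells, but something like one labeled cell in twenty-five lies in an artery or vein, large vessels included, and microscopy may miss the finest branches. A minority that size can drive a phenotype, and a lung extract cannot show where dye escaped.

Examine your stored lobes first, scoring lesions and reporter labeling separately in capillaries, arteries, and veins. Use anatomy together with vessel markers, since labeled venules share the capillary transcripts Gpihbp1 and Npr3. In the next cohort, inject a fixable tracer and map its escape, paying particular attention to venules.

If you confirm deletion in sorted CD31⁺ GFP⁺ cells, regard them as gCap-enriched, with unmeasured purity. For a more specific sample, try a CD157⁻ Kit-high gate set with fluorescence-minus-one controls. Validate it in both genotypes by depletion of Slc6a2, Amigo2, and Gja5, remembering that injured gCap cells may lose Kit.

Until the leak is localized, conclude only that Aplnr-lineage endothelium needs the gene.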